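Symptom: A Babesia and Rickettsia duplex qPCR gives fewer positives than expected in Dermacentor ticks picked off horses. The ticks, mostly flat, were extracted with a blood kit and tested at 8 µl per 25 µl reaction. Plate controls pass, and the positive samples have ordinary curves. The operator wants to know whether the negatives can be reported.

Likely cause: Host-collected ticks, even flat ones, can yield extracts that block a target completely while other reactions look normal.

Action: Use 2 µl per 25 µl, in duplicate. Spike both targets into the master mix and test 40–50 negative extracts, spanning all feeding stages, at 2, 5 and 10 µl beside a spike-only control. Count outright failures per target, since Cq shifts alone miss them. Retest all negatives at a volume with no failures. Evidence is mixed and comes from Ixodes, so use this panel to confirm the cause.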